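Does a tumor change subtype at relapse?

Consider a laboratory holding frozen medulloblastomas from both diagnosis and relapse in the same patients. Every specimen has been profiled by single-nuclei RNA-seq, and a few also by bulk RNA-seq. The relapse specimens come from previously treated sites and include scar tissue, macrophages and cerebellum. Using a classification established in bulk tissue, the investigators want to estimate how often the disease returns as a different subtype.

An apparent switch is meaningful only if both labels describe the cancer cells. Adding all nuclei together seems a fair imitation of bulk tissue, but the recovered mixture depends on the piece sampled and on which nuclei survive extraction. Extra cerebellum or macrophages at relapse can then move an unchanged tumor toward another class.

Begin by distinguishing neoplastic nuclei through marker expression and inferred copy-number changes. Add up their raw counts separately for each specimen. Normalize these profiles to the reference, remove platform offsets while protecting genotype differences, and read each label from neighboring samples in the fixed reference embedding. Count switches using these labels.

Repeat the assignment with all nuclei as a diagnostic. A switch seen only in that version points toward altered tissue composition. Where cancer nuclei are few, resample them, and report pairs with unstable labels as unresolved.

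This practice has a mixed record between laboratories and may fail for classes defined chiefly by stroma or immunity. Verify it on the specimens with bulk data before reporting a switching rate.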